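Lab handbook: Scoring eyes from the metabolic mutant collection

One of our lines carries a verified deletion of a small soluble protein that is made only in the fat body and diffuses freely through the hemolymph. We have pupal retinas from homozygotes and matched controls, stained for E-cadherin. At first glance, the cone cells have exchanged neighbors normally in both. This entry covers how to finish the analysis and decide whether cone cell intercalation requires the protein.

Compare the homozygotes directly with the controls, and report what that comparison shows. Mosaics are needed when a protein such as an adhesion receptor could act through differences between adjacent cells, because removing it everywhere may leave competing junctions balanced. This protein reaches the retina from a shared outside supply. A mutant retinal clone would receive as much as its neighbors, so the whole-animal deletion is the informative test.

1. Match the retinas by developmental stage, using one at which controls have finished intercalating. Otherwise, slow development could be mistaken for a junction defect.
2. Hide the genotypes before scoring, so that expectations do not settle borderline calls.
3. Classify each cone cell quartet as retaining its old junction, stalled at a four-way vertex, completed, or abnormally sorted. These categories distinguish an arrest from a misarrangement.
4. Divide defective quartets by quartets scored for each animal, and compare the genotypes. Quartets from one animal are not independent replicates.
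5. If the fractions agree closely, report that the protein is not required to complete cone cell intercalation under these conditions.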